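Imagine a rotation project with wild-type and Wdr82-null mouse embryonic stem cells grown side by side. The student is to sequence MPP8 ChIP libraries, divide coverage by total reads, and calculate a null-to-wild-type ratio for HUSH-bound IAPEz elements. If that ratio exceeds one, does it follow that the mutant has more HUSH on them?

Start from the pull-down, which recovers MPP8 both inside and outside HUSH. Dividing by total reads turns that mixture into a share of the library. A ratio above one therefore shows only that MPP8's share grew, which can happen while HUSH departs. It does happen in these cells: without WDR82, scaled MPP8 rises at HUSH-bound IAPEz while TASOR falls. Because TASOR defines the complex, its signal is the one to compare. Given only MPP8, make no HUSH call at LTRs or TRIM28-bound sites. Have the student profile TASOR in both genotypes and use that ratio.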